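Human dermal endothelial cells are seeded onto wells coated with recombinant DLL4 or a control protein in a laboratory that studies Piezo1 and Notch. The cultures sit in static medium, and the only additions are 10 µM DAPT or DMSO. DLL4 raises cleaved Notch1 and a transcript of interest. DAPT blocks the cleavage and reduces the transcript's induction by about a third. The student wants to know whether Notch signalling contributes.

**1. When can a partial DAPT effect be misleading because of calcium?**

The concern arises when Yoda1 drives the response through Piezo1. Limited evidence suggests that DAPT can reduce that calcium entry by about 30%, so downstream outputs could shrink regardless of Notch. One would then measure calcium with DAPT present and corroborate with the ADAM10 inhibitor GI254023X, which appears to spare entry.

**2. Does that concern apply to these cultures?**

It does not. The stimulus is immobilised DLL4, which engages Notch directly, so there is no Yoda1-evoked influx for DAPT to weaken. The effect on Yoda1 responses gives no reason to add calcium recordings here.

**3. How should the student analyse and report the data?**

She should proceed as usual, normalising all groups to the DMSO wells coated with control protein and comparing DLL4 induction with and without DAPT across independent cultures. A reproducible decrease, alongside blocked cleavage, supports a contribution from γ-secretase-dependent Notch signalling. Attributing it specifically to Notch1 would call for NOTCH1 knockdown.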